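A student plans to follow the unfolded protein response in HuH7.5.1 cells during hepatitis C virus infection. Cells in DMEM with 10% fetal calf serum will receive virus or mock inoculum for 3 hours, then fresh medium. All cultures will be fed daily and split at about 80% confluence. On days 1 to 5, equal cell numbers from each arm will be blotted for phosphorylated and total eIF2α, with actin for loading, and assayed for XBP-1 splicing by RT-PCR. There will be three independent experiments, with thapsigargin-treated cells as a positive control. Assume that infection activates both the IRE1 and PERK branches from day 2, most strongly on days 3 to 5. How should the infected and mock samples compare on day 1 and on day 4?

When unfolded proteins accumulate in the ER, PERK phosphorylates eIF2α at serine 51, raising the ratio of phosphorylated to total protein. IRE1 removes a 26-nucleotide intron from XBP-1 mRNA, so RT-PCR with flanking primers yields a shorter, spliced product alongside the unspliced one. Each assay thus reports on one branch of the response.

Crowding and nutrient depletion can also raise these signals, so it is reasonable to ask whether five days in culture could mimic infection. That would require the cells to become starved or overgrown, and more so in the infected arm. Here they are fed daily and split at about 80% confluence, and each infected sample is compared with a mock sample of the same age. Any background from culture should be small and shared, so it would not explain a difference between the arms.

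On day 1, infected and mock samples should look much the same, because the response has not yet begun. Both should show low basal phospho-eIF2α and mainly unspliced XBP-1, with at most a faint spliced band.

On day 4, infected cells should show a clearly stronger phospho-eIF2α band and a higher ratio of phosphorylated to total eIF2α than mock cells. Total eIF2α and actin should be similar between the arms. The spliced XBP-1 band should be prominent in infected cells and make up a larger share of the total product, although some unspliced transcript will probably remain. Mock cells should still look much as they did on day 1.

Thapsigargin-treated cells should show strong phosphorylation and extensive splicing, confirming that both assays work even when the day 1 samples are negative. Across the three experiments, the expected pattern is no appreciable difference on day 1 and an infection-dependent rise in both markers on day 4.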